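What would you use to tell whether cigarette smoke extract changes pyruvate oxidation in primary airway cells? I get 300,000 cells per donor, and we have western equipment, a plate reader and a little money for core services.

I'd use a short carbon-13 pyruvate labeling experiment and spend the core money on GC-MS or LC-MS. It follows pyruvate carbon into the TCA cycle in intact cells, whereas phospho-PDH blots can mislead when oxidants and aldehydes inhibit the enzyme directly.

Split each donor into vehicle and smoke extract, with two wells of about 60,000 cells each, leaving 60,000 for blots. Pilot that number with the core on spare cells first, and pool the duplicates if citrate is weak. After exposure, rinse and add 1 mM uniformly labeled pyruvate for 15 to 30 minutes in medium without unlabeled pyruvate, keeping glucose and glutamine matched. Rinse quickly in cold saline and extract in cold 80% methanol. Compare M+2 citrate relative to M+3 pyruvate or alanine, and ask for M+2 glutamate and pool sizes too, since this ratio reflects PDH's relative contribution rather than an absolute rate. Aim for five or six donors, analyzed as pairs.

Use the pilot to choose an exposure that leaves viability above about 90%, trying roughly 1 to 5% extract for 4 to 24 hours. Prepare it fresh and standardize batches by absorbance at 320 nm. Treat the reserved cells alongside, then blot phospho-Ser293 and total PDHA to help explain any change. Peroxide can inhibit PDH by oxidizing cysteines on its DLAT subunit even as phosphorylation falls. That may not hold in every system, including yours, so check a weaker phospho band against the labeling before calling it activation.

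If the core has a 96-well Seahorse, that's the better choice for several doses or if mass spectrometry lacks sensitivity. At about 15,000 to 20,000 cells per well, measure how much respiration is lost with 2 to 5 µM UK5099, which blocks mitochondrial pyruvate uptake. Total respiration alone won't do, since glutamine use can mask a fall in pyruvate oxidation. If you have radioisotope access, trapping carbon dioxide from pyruvate labeled with carbon-14 at position 1 is cheap and gives a more direct rate. I'd skip plate-based PDH activity kits, which would consume much of your material and only report activity in a lysate.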